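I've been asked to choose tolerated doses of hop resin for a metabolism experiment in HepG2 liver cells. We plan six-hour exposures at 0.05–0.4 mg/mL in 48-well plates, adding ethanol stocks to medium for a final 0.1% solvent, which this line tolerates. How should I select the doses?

Ethanol toxicity would be most people's worry, but our level is tolerated.

What bothers me is putting oily material into water, where higher loading can mean more clustering and less response. I recall that soap-like compounds can give falling signals in bacterial lipid-binding assays, probably because clusters quench the fluorescent probe. If my resin clusters, its top dose could understate injury, and I'd interpret damaged cells as metabolically inhibited.

In intestinal cultures, an ethanolic extract can cause lactate dehydrogenase (LDH) leakage four to eight times below a precipitating, seemingly benign dose, while early MTT viability readings stay high. I need to find out whether hops do this too. I'll measure six-hour LDH at seven twofold doses from 0.4 mg/mL downward, with vehicle and full-lysis wells. I'll also read cell-free absorbance before and after a gentle spin to check solubility. Working upward, I'll keep only doses below the first that exceeds 10% release.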